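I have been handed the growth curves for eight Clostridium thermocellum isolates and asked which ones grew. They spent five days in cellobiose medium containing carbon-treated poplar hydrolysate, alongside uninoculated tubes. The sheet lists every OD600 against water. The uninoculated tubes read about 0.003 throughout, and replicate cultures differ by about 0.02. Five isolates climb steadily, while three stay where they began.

I will subtract the ordinary blank and record the three flat isolates as showing no detectable growth in five days. In dark poplar hydrolysate I would first need each culture's own supernatant reading or a cell count, since wild-type and tolerant C. thermocellum can both fade the liquor enough to hide growth or turn readings negative. But the loss can never exceed the medium's own absorbance. Here that is 0.003, well below my replicate scatter, so even complete fading would not change a call.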